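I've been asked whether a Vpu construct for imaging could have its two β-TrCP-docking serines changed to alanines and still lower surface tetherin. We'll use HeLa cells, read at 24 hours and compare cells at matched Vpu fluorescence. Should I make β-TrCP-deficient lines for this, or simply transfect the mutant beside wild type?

Unequal expression would be the standard objection, but matching fluorescence handles it.

Changing a docking site can dislodge several partners at once, which causes trouble when the loss is blamed on one. That's why this mutant, even backed by β-TrCP1ΔF and an inert full-length control, shows only motif dependence. Labs disagree on Vpu's ligase requirement, and surviving siRNA settles nothing. To claim it, I'd have to check both Vpu forms in double-knockout and add-back cells.

But I'm asked only whether these serines can be replaced. Other partners may well be lost, and the decision is identical whichever loss matters. I'll transfect mutant, wild type and empty vector into ordinary HeLa cells, and keep the serines if the mutant lowers tetherin less well.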